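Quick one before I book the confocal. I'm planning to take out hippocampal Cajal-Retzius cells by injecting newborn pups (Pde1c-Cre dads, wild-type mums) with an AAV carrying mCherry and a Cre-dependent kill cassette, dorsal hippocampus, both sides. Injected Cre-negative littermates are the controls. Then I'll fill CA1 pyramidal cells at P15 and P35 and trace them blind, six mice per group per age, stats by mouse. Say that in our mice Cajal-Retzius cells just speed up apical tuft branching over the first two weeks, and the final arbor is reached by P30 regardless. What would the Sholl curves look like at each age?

Let's put distance from the soma on the x-axis and dendritic crossings on the y-axis. Basal dendrites and apical obliques supply the near and middle crossings, while the tuft supplies a distal shoulder in stratum lacunosum-moleculare, where the Cajal-Retzius cells sit. That shoulder is where we should look. If the cells did nothing, we would draw overlapping curves at both ages, since both groups get the injection, virus and mCherry.

Could we be killing the wrong cells, or too few? Pde1c-Cre is a reasonable driver for this population, and local postnatal delivery limits killing to infected cells expressing Cre at that time. We would need appreciable loss of other neurons to reshape the arbor, and nothing here suggests that. Incomplete ablation is likelier, but would mainly shrink the difference. We can fill within the mCherry-covered region and confirm depletion with p73 in neighbouring sections.

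We also need the cells gone while they still matter. If killing took the full two weeks, we would miss their influence and see overlap at P15. But neonatal AAV expression generally begins within days, and a potent kill cassette needn't reach peak expression to work. As a rough expectation, loss should be building by the end of the first week, with plenty of tuft branching still ahead. So we would probably get a smaller effect than removal at birth would give, rather than lose it.

At P15, then, we draw the Cre-positive curve below the control over the distal apical portion, with a lower tuft shoulder and much the same basal and proximal profile. At P35, we draw the two curves on top of each other, because both groups reached their final arbor by P30. That is the signature of a delay followed by catch-up. Go ahead and book, and make sure the stacks capture intact tufts out to the hippocampal fissure.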